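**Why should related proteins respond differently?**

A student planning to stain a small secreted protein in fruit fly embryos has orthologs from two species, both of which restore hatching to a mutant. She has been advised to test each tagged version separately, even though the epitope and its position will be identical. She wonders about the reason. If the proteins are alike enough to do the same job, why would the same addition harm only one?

The cause is unsettled. The effect itself is established in a pair of small secreted fungal orthologs, where an identical tag at an identical position spares one and inactivates the other. An inactive fusion can also arrive in the native compartment. Differences in terminal packing, surface charge or processing are possible explanations. Alternatively, the seemingly tolerant protein might lose its tag from some molecules, which do the work while the microscope follows inactive ones.

For fly proteins, assume that tolerance is unknown and that either fusion could fail completely. The procedure does not depend on the mechanism. Score hatching in about three independent lines per fusion, alongside the untagged complement, the empty-vector mutant and wild-type flies. Hold the signal peptide, regulatory sequences and genetic background constant. When rescue fails, compare secretion with that of untagged protein and address expression if little gets out. With good secretion, first try a different tag, position or ortholog.

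The student should stain whichever fusion rescues, beside untagged embryos, and accept its compartment when fractionation and blotting with markers locate the native protein in the same place.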